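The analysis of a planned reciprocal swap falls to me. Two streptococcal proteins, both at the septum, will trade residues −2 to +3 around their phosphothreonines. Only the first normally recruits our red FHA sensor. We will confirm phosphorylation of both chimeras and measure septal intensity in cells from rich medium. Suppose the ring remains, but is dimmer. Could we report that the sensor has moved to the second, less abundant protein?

That account infers a change of partner from the movement of a small recognition element. But the old partner retains everything outside the element, including any other binding surface and whatever makes its sites plentiful or easy to reach. Such things probably allow an association to weaken without changing hands.

Because our two proteins share a location, a looser hold on the first would look just like transfer to the second. A dim ring is what I should expect if the original target still recruits and the recipient gains nothing. We could announce a switch that never occurred, and then assign every later measurement to the wrong protein.

The phosphopeptide alone does not dictate where an FHA sensor goes in a cell. I will ask for each chimera's threonine to be changed to alanine in turn, in the swapped strain, with morphology checked in our medium. If the ring needs the first protein's threonine and not the second's, the sensor has stayed.

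In that case I will look in whole-protein models for an outside contact made only by the first protein. We should mutate it from the substrate side, from the sensor side and from both, ruling out altered phosphorylation, sensor loss and aggregates. I will keep phosphosite availability open as well, and test whether domains with different preferences all choose that same protein.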